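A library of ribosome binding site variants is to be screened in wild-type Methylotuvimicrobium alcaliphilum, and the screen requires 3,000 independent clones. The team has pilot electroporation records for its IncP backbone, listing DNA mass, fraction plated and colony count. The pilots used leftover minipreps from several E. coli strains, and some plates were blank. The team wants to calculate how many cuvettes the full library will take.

A colony appears only when a plasmid enters a surviving cell, escapes destruction and establishes itself. Efficiency E is therefore proportional to the product of these three probabilities, and expected colonies equal E × micrograms × fraction plated.

If escape is near zero, better entry achieves little. In this species, DNA lacking Dcm methylation can give no colonies, possibly because unprotected sites are cut. Averaging pilots from mixed hosts thus estimates nothing useful, and choosing unmethylated DNA could lose the library.

It follows that both pilot and library DNA should come from a Dam⁺ Dcm⁺ host such as TOP10. Repeat the pilot about three times with a known replicating vector from that host and a no-DNA control, confirm colonies by PCR, and calculate:

E = colonies / (micrograms × fraction plated)

Cuvettes = 3,000 / (E × micrograms per cuvette)

Round up, keep the pilot's DNA dose and plate everything. Support for the host rule is thin, so check it against a matched Dcm⁻ preparation.

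Establishment is a separate factor. The native plasmid may impede IncP vectors however they arrive, including by conjugation. If the cuvette count is impractical, test whether a cured recipient raises E.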